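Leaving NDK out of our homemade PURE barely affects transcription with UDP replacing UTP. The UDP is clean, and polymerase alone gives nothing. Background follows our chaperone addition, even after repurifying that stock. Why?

Your chaperone most likely carries NDK. Trigger factor purified from E. coli can retain high NDK activity through purification that cleans other proteins, and NDK also copurifies with DnaK. Amounts invisible on a gel can supply enough UTP, so repeating the same purification may change little.

1. Omit the chaperone if your protein folds without it, since neither is essential for translation. If you need it, use only a batch that assays clean, trying an ndk deletion strain if necessary.
2. Incubate the chaperone with ATP and UDP, alongside a buffer control, and measure UTP by HPLC. This confirms that the stock performs the conversion itself.
3. Assay fractions across gel filtration or anion exchange. Activity offset from the chaperone peak indicates contamination, although comigration cannot exclude it.

If activity survives ndk deletion, suspect adenylate kinase, which also phosphorylates UDP. Check the complete mix without chaperone too, since its energy regeneration kinases can contribute, and compare early rates because endpoints exaggerate trace activity. If other stocks carry NDK, give proteins two stringent affinity passes and wash ribosomes with salt and detergent, which may lower translation yield.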